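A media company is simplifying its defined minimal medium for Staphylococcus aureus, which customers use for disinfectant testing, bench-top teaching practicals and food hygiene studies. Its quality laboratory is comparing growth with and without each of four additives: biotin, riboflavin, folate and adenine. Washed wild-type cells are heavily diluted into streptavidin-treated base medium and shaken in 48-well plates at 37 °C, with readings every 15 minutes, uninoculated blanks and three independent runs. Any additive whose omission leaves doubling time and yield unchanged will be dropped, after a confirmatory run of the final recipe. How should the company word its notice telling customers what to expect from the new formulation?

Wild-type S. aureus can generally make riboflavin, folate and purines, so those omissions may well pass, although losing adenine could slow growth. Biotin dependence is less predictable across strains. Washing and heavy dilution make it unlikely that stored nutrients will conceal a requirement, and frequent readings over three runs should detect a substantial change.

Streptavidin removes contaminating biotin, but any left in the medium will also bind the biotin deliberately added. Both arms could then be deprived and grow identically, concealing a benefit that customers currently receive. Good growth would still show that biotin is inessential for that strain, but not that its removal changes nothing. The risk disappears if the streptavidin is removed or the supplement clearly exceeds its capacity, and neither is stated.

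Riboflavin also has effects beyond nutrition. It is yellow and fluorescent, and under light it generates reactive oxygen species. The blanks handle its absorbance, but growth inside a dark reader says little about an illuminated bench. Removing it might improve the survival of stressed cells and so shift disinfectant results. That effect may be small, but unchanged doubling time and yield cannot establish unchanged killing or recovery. A bench also differs from the reader in temperature, as do many food studies. Would an additive that is dispensable at 37 °C remain so in cooler cultures? The present design cannot say.

A small amount of experimental evidence suggests something that logic could not: S. aureus may grow substantially more slowly without biotin at 30 °C despite showing no difference at 37 °C. Extra demand from membrane adaptation is one unproven explanation. Laboratories do not all see the effect, so it needs checking locally.

The confirmatory run should compare both recipes as sold, without streptavidin, at 37 °C, 30 °C and room temperature. Biotin should stay unless the cooler cultures match too. The notice can then say: "We have removed [additives]. Doubling time and yield of strain [name] matched the previous formulation at [temperatures that passed]. Cooler cultures may grow more slowly, so please check at your own incubation temperature. Other isolates, disinfectant susceptibility and recovery of injured cells were not assessed."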